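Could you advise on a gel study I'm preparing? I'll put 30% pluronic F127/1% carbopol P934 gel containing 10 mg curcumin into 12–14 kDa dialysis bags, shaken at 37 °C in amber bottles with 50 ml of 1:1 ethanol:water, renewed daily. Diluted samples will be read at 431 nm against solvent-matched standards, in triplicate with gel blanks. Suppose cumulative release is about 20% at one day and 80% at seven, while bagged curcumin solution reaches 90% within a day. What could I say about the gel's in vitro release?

Curcumin must leave the gel and cross the membrane before you measure it, so the bagged solution shows how much delay the membrane alone causes. Decomposition could lower your readings, but curcumin degrades mainly in neutral-to-alkaline aqueous media or light. It is much more stable in 50% ethanol in amber bottles, and daily renewal limits its time in the medium to 24 hours. Your control's 90% recovery over that same interval leaves little room for loss.

You could say that the gel sustains curcumin release in this medium, delivering about 20% (2 mg) in one day and 80% (8 mg) over seven. The much faster solution control shows that the formulation is responsible for the slowing.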